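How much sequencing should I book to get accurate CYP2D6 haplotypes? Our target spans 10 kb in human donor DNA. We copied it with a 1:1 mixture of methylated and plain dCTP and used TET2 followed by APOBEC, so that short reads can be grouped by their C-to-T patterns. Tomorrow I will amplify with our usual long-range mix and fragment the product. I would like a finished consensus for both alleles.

Before booking anything, replace half the dCTP in tomorrow's PCR with 5-methyl-dCTP. Ordinary nucleotides can leave you with almost no full-length product from 10 kb TET2/APOBEC templates, and extra reads cannot recover molecules that never amplified. Using the analog a second time can make that reaction efficient without altering the patterns, since it still pairs with G.

Try 100 µM of each cytosine nucleotide and 200 µM of each remaining dNTP, with a long-range enzyme that handles both uracil and the analog. Extend for 10–15 minutes at 65–68 °C. Neither the gain nor the ideal ratio is established, so compare against standard dNTPs on a gel at 15–30 cycles, and use the fewest that suffice.

For depth, allow at least 100-fold coverage per template and ten templates per haplotype, because each has roughly seven substitution errors. Your minimum is therefore 2 × 10 × 100 × 10 kb, or 20 Mb per donor. Scale up with the number of distinct patterns, exclude chimeras, and budget for an unconverted aliquot to recover the true bases.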